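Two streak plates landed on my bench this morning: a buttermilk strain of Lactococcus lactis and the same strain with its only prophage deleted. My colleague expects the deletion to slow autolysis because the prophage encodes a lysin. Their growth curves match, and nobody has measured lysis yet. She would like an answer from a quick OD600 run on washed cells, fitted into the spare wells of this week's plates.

Which wells will actually answer her question? Triton at 30 °C would give quick curves, but permeabilizing both strains could make them look identical. Buffer alone at that temperature might leave both nearly intact. Warming speeds things up without detergent, so plain buffer at 37 °C gets first claim on space.

I want all four combinations of 30 or 37 °C and zero or 0.05% Triton X-100. With three independent cultures per strain, that means twelve wells plus blanks on each temperature's plate. Heat-killed controls go first if I am squeezed, and the 37 °C pair stays.

After harvesting near OD600 0.6, I'll wash and adjust to 0.7 in 50 mM potassium phosphate, pH 7.0. Quarter-hourly readings, minus blanks, give percentage lysis as 100 × (1 − ODt/OD0). I'll compare strains condition by condition against replicate spread, then repeat next week.

I won't assume her predicted direction, because prophages can protect cells despite carrying lysins. The basis for this design is a single strain family, so our own curves must decide. Any effect will need confirming by restoring the prophage.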